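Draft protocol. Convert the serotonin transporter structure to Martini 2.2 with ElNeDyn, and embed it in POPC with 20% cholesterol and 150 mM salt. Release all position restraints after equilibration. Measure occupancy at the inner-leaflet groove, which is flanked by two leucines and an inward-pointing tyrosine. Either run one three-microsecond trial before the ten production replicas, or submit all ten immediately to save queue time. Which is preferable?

Comments. After release, only the underlying frame is held, although binding happens on the surface. Loose surface parts can rearrange the same way in every copy without registering in a check of the frame. Here the tyrosine can rotate into the membrane and considerably change cholesterol occupancy, most obviously by obstructing it, and ten replicas could agree on a falsely weak site. Run the trial first, and use it as follows.

1. Compare each bulky groove residue's orientation with the mapped atomistic structure, since backbone RMSD will miss a flip.
2. Identify those that stay exposed although experimental structures and atomistic simulations keep them inward.
3. Restrain only their tip-to-core distances, starting near 1000 kJ/mol/nm² for an atomistic standard deviation of 0.05 nm at 310 K.
4. Restart correctly oriented, keep these restraints throughout production, and confirm that the orientations hold.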